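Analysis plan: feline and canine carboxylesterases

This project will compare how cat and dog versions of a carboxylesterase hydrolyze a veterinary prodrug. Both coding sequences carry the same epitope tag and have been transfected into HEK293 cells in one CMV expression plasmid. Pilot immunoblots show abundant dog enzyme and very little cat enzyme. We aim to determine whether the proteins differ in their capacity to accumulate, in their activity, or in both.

The usual first move would be to add replicates and assign any reproducible difference to the enzymes, since the plasmid is held constant. However, a backbone can penalize one ortholog much more than the other, and that penalty would recur in every replicate despite sound loading and transfection controls. Our primary analysis will therefore ask whether the gap survives a change of vector. How frequently such gaps disappear is unknown, as the supporting evidence is limited.

Constructs. Before any mechanistic work, both orthologs will be transferred to a second vector, selected by sequence inspection for a different 5′ untranslated region. Tags and Kozak sequences will remain fixed.

Measurement. Each independent experiment will include all four combinations, with at least two plasmid preparations per construct. Serial dilutions of lysate will establish the quantifiable range, and tag intensity will be divided by the loading signal.

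Comparison. We will compute R = cat signal / dog signal within each vector. Log-transformed normalized signals will be modeled with terms for experiment, ortholog, vector and the ortholog-by-vector interaction. The interaction estimates the change in log R and will be reported with its confidence interval.

Interpretation. A change in R will be described as vector-dependent relative expression. If R approaches one, neither ortholog will be labeled intrinsically low expressing. A gap retained in both vectors will make an intrinsic cause more credible and prompt mRNA and turnover assays.

Activity. Hydrolysis will be compared at enzyme levels matched by immunoblot, using separate vectors if necessary. Hydrolysis by empty-vector cells will be subtracted, and catalytically inactive mutants with normal expression will establish specificity. We will not assume that equalizing abundance equalizes activity.

Contingency. If only the original plasmid yields data, the report will identify it and the cell line, and state that lower accumulation of the cat enzyme may be specific to that construct and does not establish a species difference.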